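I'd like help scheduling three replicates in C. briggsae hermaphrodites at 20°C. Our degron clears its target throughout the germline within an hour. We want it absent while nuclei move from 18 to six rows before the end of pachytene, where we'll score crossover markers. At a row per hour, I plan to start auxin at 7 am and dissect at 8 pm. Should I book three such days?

Slow depletion is the usual worry, but your schedule already covers the hour it takes. I would look instead at the speed, which comes from a different population from the one you are timing. Imported calibrations make new subjects seem like the old ones. A movement-based sleep score that suits lean mice, for instance, can hide the extra sleep of obese mice, possibly because their wider bodies trigger the sensors more easily.

Your figure is a C. elegans average from meiotic entry onward. If your later nuclei are slower, all three replicates will miss the start of the intended window, however well they agree.

In C. elegans, nuclei slow from about 1.2 rows per hour to 0.79 in mid-pachytene and 0.57 in late pachytene, so your treatment would need about 19 hours, including depletion. For C. briggsae that is only a suspicion. Before booking, use a photoconvertible histone to mark three rows in each region, in at least five gonads apiece, and measure displacement after ten hours. Divide each segment's rows by its rate, sum the times and add your hour. Be prepared for overnight treatments.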